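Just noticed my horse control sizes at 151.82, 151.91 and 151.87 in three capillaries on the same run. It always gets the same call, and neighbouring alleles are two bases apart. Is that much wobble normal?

Yes, that's normal, and good precision too. Your three readings span just 0.09 bases, with a standard deviation of about 0.05, and capillary instruments are generally expected to manage about 0.15 or better. Each capillary runs slightly differently and is sized against its own standard curve, so the decimals rarely agree exactly.

With alleles two bases apart, a bin of about 0.5 bases either side of 151.9 gives you ample room. It needn't be centred on a whole number, because the reported size reflects mobility rather than an exact base count.

Carry on scoring, and keep logging the control on each run. Expect a little more movement between runs, especially after changing the polymer or array. I'd only investigate if it drifts towards the bin edge, starting with the size standard's peak assignments and the age of the buffer and polymer.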